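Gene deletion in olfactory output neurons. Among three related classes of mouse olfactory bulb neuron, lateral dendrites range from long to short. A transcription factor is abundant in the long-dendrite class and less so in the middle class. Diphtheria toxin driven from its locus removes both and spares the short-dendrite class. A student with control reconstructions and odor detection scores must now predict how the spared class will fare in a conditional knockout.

The spared class sits at the bottom of a series in which dendrite length and expression fall together. That position suggests it may express a little of the factor, too little for the toxin to kill it but enough to support dendritic growth. Predicting no effect from survival would overlook this.

Identify the cells by retrograde labeling and markers in controls, then measure their fluorescent in situ signal minus background, with knockout tissue as a specificity check. If transcript is present, predict that their short dendrites become shorter still, as those of the other classes shorten. Withdraw that prediction if sensitive measurement finds none. Compare matched parts of the bulb, and count cells to exclude loss.

Expect any behavior these cells support to weaken without vanishing. Test detection across a dilution series, because a mouse with impaired smell may still find a strong odor.

The pattern has been examined for only one factor, so estimate its size with pilot animals. Attributing a deficit to this class requires deletion confined to it.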